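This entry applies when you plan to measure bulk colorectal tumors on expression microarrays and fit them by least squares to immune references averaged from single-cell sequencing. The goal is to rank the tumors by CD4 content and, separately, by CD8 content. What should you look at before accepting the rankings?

Each estimate comes from minimizing squared mismatches, so extreme genes can dominate it. That probably underlies the CD4-CD8 anticorrelation in TCGA thyroid carcinoma and uterine carcinosarcoma RNA-seq fitted to array references. Your pipeline needs its own check.

Calculate Pearson's r between the subsets, and keep the fit if it exceeds -0.3. Otherwise, try pooling each tumor's strongest remaining signature gene, removing the pool from all tumors and references, and refitting repeatedly until it does. Better accuracy is unproven, and crossing the cutoff confirms nothing. Accept pruned rankings only after comparison with subset staining.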